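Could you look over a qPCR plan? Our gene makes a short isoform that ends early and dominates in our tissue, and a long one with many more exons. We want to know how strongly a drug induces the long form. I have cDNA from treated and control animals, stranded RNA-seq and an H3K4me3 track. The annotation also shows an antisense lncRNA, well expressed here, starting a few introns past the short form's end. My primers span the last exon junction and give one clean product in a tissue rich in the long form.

Move your forward primer upstream of the lncRNA's promoter. That promoter may fire both ways, making a sense RNA whose unannotated first exon splices onto your gene's remaining exons. Your primers would amplify an identical product from it, so melt curves, amplicon sequencing and strand-specific reverse transcription would give no warning. Neither would a control tissue where the promoter is silent. A steady background of this RNA inflates the baseline and shrinks the apparent induction.

1. Mark the short isoform's terminal exon, and locate the internal promoter with your H3K4me3 track.
2. In the stranded reads, look for sense coverage resuming beside that promoter and a new exon splicing into the host. If you find this, or coverage is too thin to judge, treat every later exon as shared.
3. Put the forward primer before the promoter, reading in the host's direction, and amplify across a junction the short isoform lacks. Placing the reverse primer in a host exon beyond the promoter also shows that transcription passed through it.
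4. Require a spliced product, since antisense transcription can run past its annotated end.
5. Run the old and new assays with your long-form tissue as calibrator. For each, calculate Q = E^(Cq of calibrator − Cq of sample), where E is the amplification factor per cycle. A distal Q far above the upstream Q suggests an internal start.
6. Confirm any such start by 5′ RACE or with a primer in the new exon.
7. Report induction as treated Q divided by control Q from the new assay. Check protein size by western blot, and use long-range PCR if intermediate isoforms share your junction.

The evidence for this behaviour comes from Trdn in mouse heart, so let steps 2, 5 and 6 decide whether your gene does the same.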